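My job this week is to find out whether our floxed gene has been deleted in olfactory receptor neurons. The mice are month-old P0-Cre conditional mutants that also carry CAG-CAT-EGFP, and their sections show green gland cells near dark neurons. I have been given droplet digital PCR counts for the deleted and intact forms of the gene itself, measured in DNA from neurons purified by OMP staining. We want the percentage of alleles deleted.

Dark neurons would trouble me if I were inferring Cre history from GFP, because this reporter can overlook them. I would then need another reporter, validated for Cre timing, cell type and age. Findings differ among labs, so I would check that locally.

But these neurons were selected by OMP, and the assay reads the target gene directly. GFP enters neither step. I will check the usual PCR controls and sort purity, then report 100 × deleted copies / (deleted + intact copies) for each mouse.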